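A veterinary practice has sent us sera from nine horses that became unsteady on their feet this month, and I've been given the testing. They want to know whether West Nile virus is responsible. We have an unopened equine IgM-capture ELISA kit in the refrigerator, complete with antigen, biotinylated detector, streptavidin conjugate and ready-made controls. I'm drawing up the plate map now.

I need to reserve wells for serum from a horse with independently confirmed West Nile IgM, ideally a modest positive. The ready-made positive and cutoff controls might just be biotin-tagged IgM, which would bind the conjugate and pass even with useless antigen or detector. Nine infected horses could then all look negative. Real equine antibody has to go through every step, so I'll request some from the veterinary reference lab. Negatives count only if that serum tests positive beside them. If it doesn't, the plate is void, whatever the kit controls say.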